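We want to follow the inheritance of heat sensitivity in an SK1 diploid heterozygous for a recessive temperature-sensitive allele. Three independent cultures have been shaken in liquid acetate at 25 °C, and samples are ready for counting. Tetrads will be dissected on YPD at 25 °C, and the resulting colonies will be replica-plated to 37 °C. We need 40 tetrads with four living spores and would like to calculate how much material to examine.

Begin with the order of events. A diploid cell first forms an ascus, its spores then germinate, and their descendants finally face the growth test. Tetrad supply is settled at the first stage.

When that stage takes place near the strain's upper temperature limit, liquid acetate can give very few asci even though acetate agar would give many. In that case, plates should be tried before the temperature is reduced. Here, however, meiosis takes place at 25 °C. Only established colonies encounter 37 °C, so that heat cannot affect ascus formation. The ordinary liquid cultures are appropriate, and the calculation follows directly.

1. Count at least 200 cells twice from each culture, treating an ascus as one original cell. Let U be the unsporulated cells, A all asci, and T the four-spored asci.
2. Each counted cell either formed an ascus or did not, so sporulation efficiency is A/(A + U).
3. Only complete asci contain all four meiotic products, so the useful fraction is f = T/(A + U).
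4. Dissect about 24 tetrads at 25 °C, and let q be the fraction that give four colonies.
5. Examining N cells should reveal Nf tetrads, of which Nfq will be fully viable. Setting Nfq = 40 gives N = 40/(fq), with 40/q dissections. If f were 0.5 and q were 0.8, you would examine about 100 cells and dissect about 50 tetrads. Allow extra, because both fractions are estimates.
6. Replica-plate the complete sets to 37 °C and to a 25 °C control. A heterozygous locus passes each allele to two spores, so expect two heat-sensitive and two tolerant colonies in nearly every tetrad.

A colony that grows on the control but fails on the warm replica can be scored as heat-sensitive in the usual way.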